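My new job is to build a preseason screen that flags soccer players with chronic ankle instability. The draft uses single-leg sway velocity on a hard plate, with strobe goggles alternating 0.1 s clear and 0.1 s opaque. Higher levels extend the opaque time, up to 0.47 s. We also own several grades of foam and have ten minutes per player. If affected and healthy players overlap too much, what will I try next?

My instinct is to turn the level up. But that knob is tied to two properties of the stimulus, and strengthening one weakens the other. If the weakened one is what exposes a deficit, a nominally tougher test discriminates less.

Here I'd gain occlusion, from 50% to 82.5%, and lose flicker rate, from 5 to 1.75 Hz. Whether flicker is what troubles these athletes is unproven. Still, I could shrink the gap between groups, then discard the screen believing that even maximum difficulty had failed.

I mustn't read the levels as increasing doses. On a hard surface, healthy people's sway has flattened out by about half occlusion, and unstable ankles may look worse at the fast setting, though that rests on little evidence. My fallback will be foam, where softer does mean more sway. I'll pilot both strobe settings on the bare plate and on two foams, in counterbalanced order, with eyes-open baselines on each. I'll choose the combination with the least overlap in velocity, then confirm it in new players.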